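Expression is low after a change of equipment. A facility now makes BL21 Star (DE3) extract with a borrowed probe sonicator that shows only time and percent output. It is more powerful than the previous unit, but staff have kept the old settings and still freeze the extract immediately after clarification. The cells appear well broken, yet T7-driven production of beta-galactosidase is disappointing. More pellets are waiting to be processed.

Treat the dose as unknown, because matching settings on different sonicators does not match the energy delivered. Direct freezing is appropriate for optimally lysed BL21 Star. At around twice the optimal energy, the extract is less active and benefits from run-off, a warm incubation before storage. The old rule may therefore have reversed with the new instrument.

Split the next batch to find out. After adding DTT to 3 mM, centrifuge at 4°C and 12,000 × g for 10 minutes. Flash-freeze one half of the supernatant. Give the other an hour at 37°C and an identical spin, then freeze its supernatant. Compare soluble beta-galactosidase in triplicate 20-hour reactions at 30°C, and use the better treatment for now.

A gain from run-off is consistent with excessive sonication, but the evidence is thin across instruments, and full recovery is not assured. For a lasting fix, try half, equal to, and double your best estimate of the right sonication time, each with and without run-off. Select time and treatment together, and verify the pair on an independent batch.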